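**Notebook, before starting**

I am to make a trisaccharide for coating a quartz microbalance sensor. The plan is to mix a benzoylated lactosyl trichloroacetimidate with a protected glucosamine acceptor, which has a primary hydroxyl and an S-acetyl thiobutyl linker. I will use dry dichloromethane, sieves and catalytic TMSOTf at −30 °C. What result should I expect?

The activator will go in with a sulfur group already present, so could it be diverted? That requires a reagent with a taste for sulfur. Thioglycosides need just such a promoter, and premixing them with a thioester acceptor can give hardly any product, probably through attack on the linker. That is why those donors are activated first.

But my donor is an imidate, activated at nitrogen by a catalytic Lewis acid. There is no thiophilic promoter anywhere in this plan.

I therefore expect an ordinary primary-alcohol glycosylation, with the trisaccharide as the main product and its thioester intact. I'll combine the partners as written, cool them, add the TMSOTf, and quench with amine when TLC shows completion.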